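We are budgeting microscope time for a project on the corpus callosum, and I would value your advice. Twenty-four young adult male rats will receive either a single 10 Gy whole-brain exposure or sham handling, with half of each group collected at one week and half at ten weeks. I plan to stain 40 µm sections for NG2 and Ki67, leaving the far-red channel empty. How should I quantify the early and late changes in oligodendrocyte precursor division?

Put Iba1 in the empty channel. In rats like yours, dividing microglia can show NG2 labeling, and the majority are still branched while dividing, so two markers plus morphology can overcount precursors. Dividing microglia increase around eightfold at one week, and that rise has largely faded by ten. Precursors mount a real response of their own, but pooling might make the early burst and later decline look steeper than they are.

1. Start with a few irradiated brains and age-matched shams from each time point, labeling Ki67, NG2 and Iba1 in the same sections.
2. Include each stain alone to check for bleed-through, and leave out the NG2 primary on another section to assess background.
3. Acquire confocal stacks with 0.5 µm spacing. Score a dividing cell as Iba1+ when the labeled cytoplasm wraps its nucleus.
4. Divide the number of triple-positive cells by all NG2+/Ki67+ cells to obtain c for each of the four groups. Spend your microscope time here, and give the shams equal care, since the correction depends on both values.
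5. If c is appreciable in any group, try Ki67+/NG2+/Iba1− as your definition of a dividing presumptive precursor throughout.
6. Test that definition on additional sections stained for NG2, Iba1 and PDGFRα. Nearly all NG2+/Iba1− cells in adult rats express PDGFRα, so look for it in the retained cells and for its absence in the excluded ones.
7. At each time, calculate corrected fold change as pooled fold change × (1 − c_treated)/(1 − c_sham). The pooled ratio is too high only when the irradiated group has the larger c.

If the pilot gives negligible shares throughout, use pooled counts for the series. If it does not, book enough time to image all three markers in every brain, and report both dividing populations per cubic millimeter at each time point.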